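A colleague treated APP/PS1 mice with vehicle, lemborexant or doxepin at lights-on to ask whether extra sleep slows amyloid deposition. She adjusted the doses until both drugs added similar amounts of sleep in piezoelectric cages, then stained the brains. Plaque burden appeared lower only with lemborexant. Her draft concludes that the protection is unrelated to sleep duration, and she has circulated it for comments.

The conclusion depends on a match that has not been verified. Piezo scoring relies on stillness and steady breathing, and doxepin can produce both in an awake mouse. If much of its apparent gain is quiet wakefulness, a benefit caused entirely by extra sleep would give this very pattern. Vehicle subtraction cannot cancel an error that the drug introduces.

She should record EEG/EMG alongside piezo in a subset under each treatment, using her original doses at lights-on. After scoring wake, NREM and REM hourly, she should calculate bias as piezo minus EEG sleep, separately for light and dark phases. Each true gain is the piezo gain minus (drug bias − vehicle bias).

The deciding comparison is between the drugs on EEG total and NREM sleep. If the confidence intervals permit a gap that is substantial relative to the gain, the match is unconfirmed, and she should adjust doses by EEG.

For now, the draft should say that more true sleep, altered sleep architecture and sleep-independent actions all remain possible.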